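A molecule's functions are seldom housed separately, so an alteration aimed at one often damages another.

The kinase BRAF provides an example. A mutation at its dimer interface is used to ask whether drug responses require dimers. Some drugs also bind this mutant less tightly, probably because interface and pocket move together, so a response may fade merely because less drug is bound.

In influenza polymerase, the mutation F363A abolishes binding to RNA caps and speeds movement through the nucleus. The speed probably comes partly from losing a host partner too. Another cap-binding mutant, F404A, keeps that partner and moves normally. In both fields, an unintended defect passes for the intended one.

**Exercise**

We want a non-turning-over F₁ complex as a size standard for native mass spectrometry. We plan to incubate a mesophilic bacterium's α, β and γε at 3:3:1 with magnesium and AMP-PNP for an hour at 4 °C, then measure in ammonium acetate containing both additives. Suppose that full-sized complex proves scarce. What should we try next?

**Solution**

One ingredient has been modified to suppress an activity, and may be suppressing something else that uses the same site. AMP-PNP corresponds to the mutations, hydrolysis to their target, and ring completion to the overlooked binding. We might abandon the standard, believing that rings cannot form without turnover. As with the polymerase, another route to the same goal may work, although only experiment can say which.

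Change the nucleotide. In one bacterial F₁, AMP-PNP gives nothing heavier than α₂β₂γε, about 270 kDa, while ADP and ATPγS give the 378 kDa ring. Adding the last αβ pair probably depends on fine details of the site. Since laboratories report differing outcomes, compare all three with ATP and no nucleotide, using 2 mM each of nucleotide and MgCl₂. Identify the largest complex in each, and choose ADP if it gives α₃β₃γε, since ATPγS can be slowly hydrolysed.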